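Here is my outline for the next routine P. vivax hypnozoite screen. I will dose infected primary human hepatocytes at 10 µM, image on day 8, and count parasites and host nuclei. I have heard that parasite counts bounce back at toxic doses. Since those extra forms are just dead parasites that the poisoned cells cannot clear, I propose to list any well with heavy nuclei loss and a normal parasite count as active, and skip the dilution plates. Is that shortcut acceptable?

Please keep the dilution plates. Failed clearance is only one possible explanation for the rebound, and the extra forms could also be live parasites or stained debris. Even if you were right, a toxic compound with no antiparasitic effect could give exactly the reading that you propose to call active.

Label every well with about 20% or greater nuclei loss as unresolved, whatever its parasite count, and titrate the compound, accepting that few hits may emerge. List it as active only if it inhibits reproducibly at doses that leave the nuclei intact.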